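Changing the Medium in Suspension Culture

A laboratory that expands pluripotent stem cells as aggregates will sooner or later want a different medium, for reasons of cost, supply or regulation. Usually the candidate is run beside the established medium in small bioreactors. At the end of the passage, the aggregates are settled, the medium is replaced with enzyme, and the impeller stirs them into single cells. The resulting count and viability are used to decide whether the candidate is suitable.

The decision also requires harvest recovery. After a medium change, stirred dissociation can lose a third to two-thirds of the cells while viability stays above 80%, because lysed cells and those trapped in released DNA are never counted.

Before settling an expendable culture, withdraw 3 mL with all aggregates suspended and record the remaining volume. Pellet the sample and digest it in 1 mL Accutase at 37°C for 20 minutes, matching the vessel's exposure. Flick every five minutes and triturate only at the end. Count in triplicate and divide by three to obtain the pre-harvest density. Then harvest the vessel.

Recovery (%) = 100 × (harvested cells/mL × resuspension volume) / (pre-harvest cells/mL × remaining culture volume).

Replicate harvests in the established medium set the acceptance limit. If the unstirred sample yields far more per milliliter of culture, suspect medium-dependent shear sensitivity ahead of overdigestion. This explanation is unproven, so test remedies such as slower stirring by remeasuring recovery. Change media only when recovery, expansion and morphology hold through at least three vessel-to-vessel passages.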